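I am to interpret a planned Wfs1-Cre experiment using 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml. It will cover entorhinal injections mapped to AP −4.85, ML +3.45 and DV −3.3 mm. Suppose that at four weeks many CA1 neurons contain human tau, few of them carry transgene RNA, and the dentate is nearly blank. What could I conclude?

I would be naming a pathway from one marker, which gives me pause. Away from the setting where it was characterised, a marker can take in other cell types. That may be why this driver, injected at DV −3.7, yields dentate tau and weaker CA1 labelling.

But am I outside the characterised setting? These placements are at −3.3, and the volume, titre, serotype and interval all match the conditions that give CA1-selective spread. A nearly blank dentate is just what I should see. The scarcity of transgene RNA also means that local expression could explain little of the CA1 signal.

I can take the ordinary reading. I would report the subfield densities and conclude that tau transfers from these dorsal entorhinal Wfs1 neurons to CA1, largely sparing the dentate.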